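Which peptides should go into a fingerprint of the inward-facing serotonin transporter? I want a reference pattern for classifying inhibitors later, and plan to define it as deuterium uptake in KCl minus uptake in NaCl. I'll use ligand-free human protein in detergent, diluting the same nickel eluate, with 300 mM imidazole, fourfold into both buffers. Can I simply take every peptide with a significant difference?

Equal carryover need not cancel between ion conditions. With this transporter, samples containing imidazole exchange more in several regions in K+, but not appreciably in Na+. Your fingerprint could absorb that bias, pass every significance test, and mislead each later inhibitor assignment. Filtering by location won't help, since true K+ increases in extracellular loop 3 and intracellular helix 12 overlap the affected regions.

Dialyze the protein into each buffer first, label in triplicate, and build the fingerprint only from differences that still stand above replicate error.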